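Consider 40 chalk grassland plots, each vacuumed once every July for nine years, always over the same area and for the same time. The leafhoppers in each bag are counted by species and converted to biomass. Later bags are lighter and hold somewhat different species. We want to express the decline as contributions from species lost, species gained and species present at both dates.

Suppose species i has abundance nᵢ and individuals are caught independently with probability q. Its count is roughly Poisson(qnᵢ), so chance zeros mimic losses.

Randomly assigning each captured individual to A or B gives two independent Poisson(qnᵢ/2) counts. These share nᵢ, so partitioning A against B, both ways, measures noise alone. Clumping can break this assumption.

Comparing A with A and B with B across years keeps that effort while letting nᵢ change. Therefore, regress each component on lag, placing within-bag results at zero.

Shuffling pooled years instead preserves their unequal totals, embedding real decline in the baseline.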